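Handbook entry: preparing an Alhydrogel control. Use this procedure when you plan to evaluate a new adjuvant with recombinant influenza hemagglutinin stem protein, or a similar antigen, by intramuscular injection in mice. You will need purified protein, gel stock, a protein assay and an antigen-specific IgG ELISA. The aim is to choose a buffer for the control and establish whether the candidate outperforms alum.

A hasty comparison can credit the candidate with an advantage that really comes from a weak control. In female BALB/c mice, stem protein on Alhydrogel gives lower titers and less protection in NaCl-free Tris–sucrose than with 140 mM NaCl. Both mixtures are pH 8 and adsorb over 90% of the antigen, so choosing by binding alone can select the poorer vaccine.

1. Prepare the control in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. This choice matters most, since without salt even roughly ten times an otherwise protective dose can fail. PBS made with 1 mM KH2PO4, 3 mM Na2HPO4 and 155 mM NaCl at pH 7.4 is also suitable.

2. Calculate concentrations for the finished mixture, because the gel stock dilutes the buffer. If a salt-free stock supplies one fifth of the volume, the remainder needs 175 mM NaCl to finish at 140 mM.

3. Pellet a sample in the final buffer and assay the supernatant. Percent adsorption is 100 × (1 − free protein/total protein). Do not discard a preparation just for binding 70–80%, as stem protein binds at that level in PBS and still raises more antibody than in NaCl-free buffer.

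4. Measure the immune response, which the binding figure cannot predict. One option is 0.1, 1 or 10 µg of antigen with a fixed 50 µg of adjuvant in 100 µl intramuscularly, given twice, three weeks apart.

5. Include a saline formulation when using another antigen, strain or species. The gain may not carry over, but the extra arm costs little.

6. Before an expensive change to an established low-salt recipe, compare it with and without 140 mM NaCl in about eight mice per arm. Use a limiting antigen dose so that a difference can show, hold Tris, pH and aluminum constant, and measure adsorption and IgG. Retain the old recipe if salt does not raise titers. Otherwise, use Tris–sucrose with 140 mM NaCl.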